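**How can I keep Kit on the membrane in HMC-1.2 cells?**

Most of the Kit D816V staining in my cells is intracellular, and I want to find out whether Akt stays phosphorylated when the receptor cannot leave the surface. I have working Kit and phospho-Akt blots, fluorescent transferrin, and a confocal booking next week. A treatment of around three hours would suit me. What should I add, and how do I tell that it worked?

Most people would reach for Pitstop 2 and check that transferrin uptake stops. Unfortunately, that control can pass while your Kit is being destroyed. Denied clathrin pits, the mutant seems to enter by a filipin-sensitive pathway, and the mature form is visibly depleted by three hours. Any drop in phospho-Akt becomes ambiguous. Hypertonic sucrose has the same problem.

Add **50 µM Pitstop 2 and 1 µg/mL filipin together**, and keep them on for the full incubation at 37 °C. Include a vehicle well and each drug separately. Don't abandon filipin because it leaves Kit unchanged alone, as its route matters once clathrin is blocked.

You need two things to claim success: a Kit rim on the confocal, and a 160 kDa band that holds up against vehicle after correction for loading. Quantify it separately from the immature 145 kDa band. Only then interpret phospho-Akt over total Akt, checking it against the filipin-only well.

Results differ among labs, and rescue isn't established in human lines, so try all four wells before your booking.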